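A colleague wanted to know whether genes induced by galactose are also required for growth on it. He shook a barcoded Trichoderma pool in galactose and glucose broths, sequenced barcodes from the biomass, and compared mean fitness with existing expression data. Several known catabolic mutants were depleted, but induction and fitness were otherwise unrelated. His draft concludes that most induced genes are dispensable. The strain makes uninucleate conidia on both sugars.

The natural first move is to accept the depleted controls as validation and interpret the rest. However, strong defects can show through when most scores are noise, and noise will not correlate with expression. He should first correlate his replicates. Broth-grown mycelium can yield values around 0.1, perhaps because a few fortunate germlings take over.

If his values are similar, he should withhold the conclusion and measure fitness using new spores from agar, which can bring agreement to around 0.6. He should reserve some fresh conidia as a reference, plate the remainder on minimal medium with 1% galactose or 1% glucose, and sequence each replicate's mixed crop of mature conidia.

Gene fitness is the barcode average of log2(final proportion / reference proportion). A specific requirement means fitness below −1.5 and fitness over standard error below −3 against both the reference and glucose, which screens out general sporulation defects.

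Evidence for the improvement is thin, so he should confirm reproducibility in a pilot before revisiting expression, ideally measured on plates too.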